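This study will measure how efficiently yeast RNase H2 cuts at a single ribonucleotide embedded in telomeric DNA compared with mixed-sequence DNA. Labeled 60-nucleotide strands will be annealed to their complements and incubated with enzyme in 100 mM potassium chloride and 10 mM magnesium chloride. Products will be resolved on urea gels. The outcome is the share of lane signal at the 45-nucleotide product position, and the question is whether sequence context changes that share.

A band will count as product only after strand scission is verified. The guanine-rich telomeric strand may fold in loading buffer that contains reaction salts, stay compact during electrophoresis, and run near the product. Simple band integration would then inflate cleavage for one substrate and create a false context effect. The evidence for this comes from limited work on selected DNA, so we will check whether it applies here.

All reactions will receive EDTA in twofold excess over magnesium, followed by ethanol precipitation and a 70% ethanol wash, because chelation leaves potassium behind. Pellets will be dissolved in 7 M urea with EDTA and no added salt, held at 90 °C for five minutes, and loaded without delay. Any sample that cools will be reheated, since folds can return within minutes.

Each substrate will have enzyme-free and ribonucleotide-free controls. A version with distinct end labels must yield two separately labeled fragments. We will also elute the fast band and rerun it directly after salt-free heating. If signal returns to 60 nucleotides, we will correct the workup and repeat the series. Otherwise, cleavage will be calculated as product divided by product plus full-length signal.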